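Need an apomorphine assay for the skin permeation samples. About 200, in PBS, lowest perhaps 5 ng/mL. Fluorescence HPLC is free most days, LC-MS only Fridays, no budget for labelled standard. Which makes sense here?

I'd use fluorescence HPLC. It should reach about 5 ng/mL with a generous injection, tolerates PBS and needs no labelled standard. It also lets samples run promptly, which matters because apomorphine oxidises quickly at pH 7.4.

1. Protect the drug during permeation, since losses in the receptor cannot be recovered afterwards. Start with 0.1% ascorbic acid and 0.01% EDTA in fresh, degassed PBS, recheck the pH and exclude light. Protect the donor formulation too.
2. Collect into amber vials containing enough phosphoric acid to reach about pH 3. Hold at 4 °C for analysis that day, or freeze at -80 °C. Prepare stocks in acid with antioxidant.
3. Start with a 150 × 4.6 mm C18 column at 1 mL/min, using 15 to 20% acetonitrile in 25 mM phosphate at pH 3. Inject 50 to 100 µL, with excitation near 270 nm and emission near 450 nm, then optimise on a standard.
4. Calibrate from about 2 to 500 ng/mL in the same stabilised medium, with QCs at three levels. External calibration is sufficient for direct injection after centrifuging.
5. Before the study, run receptor fluid exposed to skin for the full duration, both blank and spiked at 5 ng/mL. Aim for no interfering peak, signal to noise of at least 10, and accuracy and precision within 20%. Also check recovery from a spike held at receptor temperature for the whole experiment.

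At ten minutes per injection, allow two to three days including standards and QCs. Green discolouration signals oxidation, but dilute samples can degrade without visible colour.

If sensitivity or skin background defeats fluorescence, send the low samples to Friday LC-MS/MS, using positive mode and the 268 to 237 transition. Acidify those with formic acid instead, use a volatile mobile phase, divert the salts to waste and use matrix-matched standards. Boldine is an inexpensive internal standard to try, although it won't correct for apomorphine oxidation.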